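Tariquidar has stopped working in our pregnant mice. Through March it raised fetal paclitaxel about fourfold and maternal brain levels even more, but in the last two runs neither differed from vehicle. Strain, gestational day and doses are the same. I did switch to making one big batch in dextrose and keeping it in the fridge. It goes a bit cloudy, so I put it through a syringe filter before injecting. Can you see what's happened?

Your tariquidar has almost certainly precipitated in the fridge, and the filter is removing it, so you're injecting mostly vehicle. Losing the brain effect too fits that.

Discard the batch and return to your March preparation, made fresh each dosing day and kept at room temperature. If it needs help dissolving, dilute a DMSO stock slowly into warm 5% dextrose, matching the vehicle in controls. Avoid saline, and don't inject anything cloudy.

To confirm, compare the old filtrate with fresh solution by UV or LC before discarding it. Then check brain paclitaxel in a few nonpregnant mice before using more dams. If fresh solution also fails, try new powder, checking that it's the same salt form. Treat the last two runs as failed inhibitor dosing.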